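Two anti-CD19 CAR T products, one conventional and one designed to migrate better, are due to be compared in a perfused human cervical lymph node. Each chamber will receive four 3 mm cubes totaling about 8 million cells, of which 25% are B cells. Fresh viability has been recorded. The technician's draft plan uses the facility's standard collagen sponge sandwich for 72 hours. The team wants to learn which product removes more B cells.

**Which change to the draft matters most?**

Replace the sandwich with 0.5% agarose, using 300 µL at 40 °C per four cubes. Once set, it retains lymphocytes that would drift out through sponges, and survival improves. Keep the flow running through 10 mL of medium, infusing and withdrawing 3 mL at 1 mL/min with five-second rests. Evidence is still modest, so check retention locally as tissue cells ÷ (tissue cells + medium cells).

**Must the cubes be unwrapped before treatment?**

No. Circulating CAR T cells reach embedded tissue despite the gel's fine pores, though nobody knows whether they cross it or use gaps. At 24 hours, add 8 million × 0.25 = 2 million CFSE-labeled cells per chamber for a 1:1 ratio. Another 48 hours allows measurable B cell depletion.

**If sections contain more of one product, has it won?**

Not necessarily. Infiltration will be sparse for both, and extra entry need not bring extra killing. Score killing separately by comparing live B cells, negative for Annexin V and DAPI, with those in matched cubes given untransduced T cells.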